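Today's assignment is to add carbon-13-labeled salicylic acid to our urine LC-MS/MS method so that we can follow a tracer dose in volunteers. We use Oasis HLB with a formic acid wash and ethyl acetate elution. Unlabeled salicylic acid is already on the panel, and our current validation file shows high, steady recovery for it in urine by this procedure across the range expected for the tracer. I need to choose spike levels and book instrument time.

A phenolic acid on HLB makes me pause. With an acidic wash and ethyl acetate, some such compounds are almost entirely lost even though the rest of the panel behaves. If this were a chemically different metabolite with unknown recovery, I would compare sorbents before choosing any spikes.

Here, though, the unlabeled form already recovers well in the same matrix, by the same procedure and at the relevant concentrations. Carbon-13 changes the mass without meaningfully changing how the compound binds or elutes. The existing recovery therefore applies, and screening another cartridge would answer no open question.

I will keep the extraction and use the established low, middle and high salicylic acid spike levels for the tracer. I need to add its mass transitions, confirm that natural salicylic acid and our internal standard do not contribute appreciably to them, and prepare a calibration curve. Blanks and the ordinary accuracy and precision samples will complete the job. I can book the instrument for a routine validation run.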